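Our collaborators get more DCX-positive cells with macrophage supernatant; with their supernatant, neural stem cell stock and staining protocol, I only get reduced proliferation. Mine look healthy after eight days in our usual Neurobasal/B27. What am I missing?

My first suspect is your Neurobasal, since the culture medium is something you haven't matched. In Neurobasal/B27, monocyte supernatant can slow human neural stem cell proliferation without raising DCX, while KnockOut DMEM/F-12 with the same B27 allows both responses. The reason is unknown, so check that this holds for your cells and supernatant. Reduced proliferation suggests the supernatant is still active, but doesn't show that your assay can detect differentiation.

I'd check these in order:

1. Get their exact recipe, including base medium, N2 or B27, vitamin A, serum and mitogens. If your controls already have more DCX than theirs, that may hide the effect, though similar baselines don't clear the medium. If both your groups are low, look for residual FGF2 or EGF.

2. Match their seeding density, coating, supernatant percentage and feeding schedule, since these change both differentiation and effective dose. Match passage too, ideally below 10, as extended culture can weaken the response.

3. Confirm when they score, because DCX is transient and controls can catch up by day eight.

The quickest test is one plate comparing your medium, theirs and KnockOut DMEM/F-12 with 2% B27, each with supernatant or the same proportion of unconditioned macrophage medium. Ask for a bottle of their complete medium, fix triplicate wells at days four and eight, and count DCX-positive cells and total nuclei. If their controls survive poorly, the apparent neurogenesis may be a survival benefit that your medium already provides.

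If neither alternative restores the effect, swap fixed plates to check imaging and scoring, then run it alongside them.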